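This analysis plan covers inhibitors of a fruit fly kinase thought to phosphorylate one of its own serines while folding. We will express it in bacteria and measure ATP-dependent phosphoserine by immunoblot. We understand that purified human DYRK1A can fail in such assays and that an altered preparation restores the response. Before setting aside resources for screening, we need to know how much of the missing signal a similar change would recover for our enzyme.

We will assume no particular recovery. Wild-type DYRK1A gains essentially no Ser97 phosphate with ATP, even after cold expression or dephosphorylation, whereas cold-expressed Y319E or Y319D gains it. That makes the approach worth trying here, but predicts no percentage. We will cold-express variants with glutamate or aspartate at each prerequisite phosphorylation site, alongside wild type, and measure solubility, starting phosphoserine and the difference between ATP and no-ATP samples. We will screen only a soluble preparation that starts low and gains phosphate, and confirm hits on wild type by adding compound before cell-free translation.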